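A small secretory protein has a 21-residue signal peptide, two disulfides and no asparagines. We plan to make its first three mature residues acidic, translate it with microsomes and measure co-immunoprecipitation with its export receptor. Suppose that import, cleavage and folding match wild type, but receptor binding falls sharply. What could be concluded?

Model answer. The inference rests on one mutant, which could mislead if the change disabled something else as well. A Zymomonas mutant lacking ATP synthase's catalytic part, for instance, also makes ATP poorly by other routes, for unknown reasons, and so can exaggerate the enzyme's role.

The corresponding danger in secretory proteins is that acidic residues after the cleavage site sometimes prevent glycosylation just downstream. Outcomes differ among mutants, so a nearby sequon calls for matched standards and glycosidase digestion.

However, an N-glycan must be attached to asparagine, and this protein has none. Wild type has no such glycan for the mutant to lose, and those controls are unnecessary. With import, cleavage and folding accounted for, the ordinary reading stands: the identity of the first three mature residues matters for receptor association, as expected of an export motif.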